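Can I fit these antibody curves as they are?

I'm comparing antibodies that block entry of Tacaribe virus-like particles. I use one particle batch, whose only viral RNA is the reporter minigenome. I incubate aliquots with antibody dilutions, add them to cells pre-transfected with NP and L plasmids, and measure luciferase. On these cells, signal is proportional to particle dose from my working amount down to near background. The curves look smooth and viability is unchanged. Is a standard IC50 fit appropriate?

Best answer: Yes, use the standard fit.

Giving targets NP and L becomes a concern when you are asking whether a defective genome's interference carries over from producers. The extra protein can largely erase that effect, probably because the genomes no longer have to compete for it. For that question you would rely on untransfected targets, provided they were bright enough.

Your particles contain only the reporter minigenome, so there is no rival genome whose effect could be relieved. Your dose series also shows that fewer entering particles give proportionally less light in the cells you actually use. Keep your helpers.

Subtract background and calculate percent activity as 100 × antibody signal / no-antibody signal. Fit a four-parameter logistic curve against log antibody concentration, making sure your dilutions cover both the upper and lower plateaus. Include an irrelevant antibody as a specificity control. Fit each independent run separately, then report the geometric mean IC50 with a confidence interval. Hold the particle amount and helper doses constant across the antibodies you compare.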